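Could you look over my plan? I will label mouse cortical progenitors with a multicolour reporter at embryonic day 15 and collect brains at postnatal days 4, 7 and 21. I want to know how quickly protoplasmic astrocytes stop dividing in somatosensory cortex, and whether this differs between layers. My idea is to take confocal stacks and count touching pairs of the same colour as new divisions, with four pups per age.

Stain for Ki67, or inject EdU 24 hours before fixation, and compare the positive fraction of labelled astrocytes by age and layer. Your touching sisters, called doublets, will hold about a fifth of labelled astrocytes at all three ages even as proliferation falls. They also occur at every depth, so your count would inflate late division and hide its upper-layer bias. Some sisters probably stall side by side, though certain pairs could be single cells with two nuclei. Either way, take proliferation from the marker and report doublets separately as spatial arrangement.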